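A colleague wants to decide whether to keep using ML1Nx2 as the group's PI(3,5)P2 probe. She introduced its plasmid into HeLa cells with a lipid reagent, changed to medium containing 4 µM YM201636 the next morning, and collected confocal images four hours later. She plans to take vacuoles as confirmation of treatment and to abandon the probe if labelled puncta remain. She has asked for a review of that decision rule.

Images like these arise from two things: what the probe binds and how much dissolved inhibitor reaches the cells. Here the second is uncertain. A single medium change leaves transfection reagent behind, and YM201636 can come out of solution in its presence. Her intended treatment can nearly eliminate ML1Nx2-labelled vesicles, but surviving puncta might simply reflect underdosing.

Vacuoles cannot settle the matter. Mild vacuolar effects occur in HeLa cells after four hours at 100 nM, one fortieth of her intended concentration.

She should repeat the experiment with thorough washing before judging the probe.

1. Set aside 8 mL or more of warmed complete medium for each 35 mm dish.
2. Make the 4 µM solution in fresh medium that has had no contact with the reagent.
3. Draw off the culture medium. Gently rinse with roughly 2 mL of drug-free complete medium, rocking before removing it.
4. **Perform at least three rinses**, even though transfection was the previous day. Keep the monolayer moist, and rinse vehicle, mock-transfected and untransfected dishes equally.
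5. Apply drug or vehicle and incubate for four hours from that moment.

Just after addition and before the confocal session, she should search for crystals or particles that the transfected vehicle control lacks. She should also confirm that one batch of drug medium vacuolates mock-transfected and untransfected cells similarly. If either check fails, she should increase the rinses before increasing the concentration.

If puncta persist after that, apilimod at about 30 to 100 nM for four hours provides confirmation with a second inhibitor. The probe's specificity is disputed, so her question is a fair one once delivery has been checked.

The precipitation has only been observed at the bench, without measurement of the loss. Her first dishes may have been fine, but those images alone cannot justify dropping the probe.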